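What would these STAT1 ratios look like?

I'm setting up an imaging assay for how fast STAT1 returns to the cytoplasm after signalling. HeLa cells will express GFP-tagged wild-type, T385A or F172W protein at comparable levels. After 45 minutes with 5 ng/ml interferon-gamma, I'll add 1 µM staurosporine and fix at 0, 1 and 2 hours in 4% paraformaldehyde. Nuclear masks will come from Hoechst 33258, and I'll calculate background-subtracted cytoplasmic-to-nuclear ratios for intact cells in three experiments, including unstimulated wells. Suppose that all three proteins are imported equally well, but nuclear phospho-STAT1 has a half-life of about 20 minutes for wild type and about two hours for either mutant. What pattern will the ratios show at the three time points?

All three proteins will start with low cytoplasmic-to-nuclear ratios. Wild type will recover much of the way by 1 hour and be at or near its unstimulated ratio by 2 hours. T385A and F172W will rise slowly and together, remaining clearly below wild type and their own unstimulated values at both later times.

At time zero, interferon-gamma has concentrated each protein in the nucleus. The mutants may already have slightly lower ratios, since slower dephosphorylation also favours accumulation during stimulation. Staurosporine then blocks further JAK-dependent phosphorylation, and because STAT1 must be dephosphorylated to leave efficiently, recovery follows the decay of the phosphorylated pool.

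With a 20-minute half-life, roughly 13% of wild-type nuclear phospho-STAT1 remains at 1 hour and 2% at 2 hours. With a two-hour half-life, roughly 71% and 50% remain. The mutants at 2 hours therefore resemble wild type at only about 20 minutes. The ratios won't match these percentages exactly, because export takes time and unphosphorylated STAT1 occupies both compartments.

Staurosporine does inhibit many other kinases, but to create a difference it would need to affect mutant and wild-type export unequally. All three get the same dose and exposure, and nothing here suggests a selective effect that could rival a sixfold difference in half-life. Expect the curves to be well separated by 1 hour and still apart at 2 hours.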